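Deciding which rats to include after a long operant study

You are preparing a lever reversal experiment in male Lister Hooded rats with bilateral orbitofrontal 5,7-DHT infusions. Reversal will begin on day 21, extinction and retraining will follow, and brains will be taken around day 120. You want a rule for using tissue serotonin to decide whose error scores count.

**Likely trouble:** A day 120 cutoff can reject informative rats. Serotonin is down about 80% at day 21, but by your collection date it can resemble sham levels, even where reversal was impaired.

**Possible causes:** Fibers probably regrow, although this remains unproven. A lesion that started weak could look the same.

**Prevention:** Operate on at least five additional lesioned rats and five additional shams in the same batch, with matching infusions, perioperative drugs, feeding and training. Select them randomly for collection on day 21. At both dates, calculate depletion as 100 × (1 − lesion mean / sham mean), with confidence intervals. Use sham orbitofrontal tissue as the reference, since neighboring medial prefrontal serotonin can rise after these lesions.

**Action:** Read the early result as a check on the procedure, not on individual tested rats. Weak early depletion means correcting the procedure before interpreting errors. Strong depletion at both dates lets you use terminal assays for this protocol and duration. If strong depletion clearly shrinks, keep the early collection in future runs and include rats with normal final readings.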